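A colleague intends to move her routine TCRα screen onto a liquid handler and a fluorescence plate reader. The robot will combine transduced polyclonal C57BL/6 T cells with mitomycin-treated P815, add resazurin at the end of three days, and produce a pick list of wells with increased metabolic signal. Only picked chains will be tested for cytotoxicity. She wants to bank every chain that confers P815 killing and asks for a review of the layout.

The layout needs a second stimulator. Automation leaves this a metabolic proliferation screen against P815, which discards around half of the killing chains in these T cells. Splenocytes bearing the same MHC haplotype recover those chains, although they can miss a killer themselves. She should therefore dispense a matching plate with mitomycin-treated H-2d splenocytes and program the pick list to accept a significant response over background, untransduced and vector-only controls on either plate. The doubled work is justified by her goal. She should then bank the picks that kill P815 and spare a syngeneic tumor.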